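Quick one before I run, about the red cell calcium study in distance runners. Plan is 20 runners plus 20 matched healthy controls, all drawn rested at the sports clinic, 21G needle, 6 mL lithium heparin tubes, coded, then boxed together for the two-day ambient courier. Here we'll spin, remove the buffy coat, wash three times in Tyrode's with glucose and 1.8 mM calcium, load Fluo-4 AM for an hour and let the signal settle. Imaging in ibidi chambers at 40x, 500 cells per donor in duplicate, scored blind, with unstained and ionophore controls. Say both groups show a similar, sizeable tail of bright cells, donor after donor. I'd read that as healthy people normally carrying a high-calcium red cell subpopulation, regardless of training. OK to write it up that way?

Fluo-4 brightness reflects free calcium at the moment of imaging, along with how much dye a cell holds and how strongly haemoglobin attenuates the light. The question is whether a bright tail would appear even if no such cells circulated in the donors.

Autofluorescence could produce one, but the unstained controls should expose it. Uneven loading is possible, although the ionophore control should reveal large differences in maximum brightness. Reticulocytes and residual white cells are probably too scarce to explain a sizeable tail. Heparin does not strip calcium as EDTA would, and a 21G needle is unlikely to cause much damage.

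The two days at ambient temperature are harder to dismiss. Lithium heparin tubes supply no nutrients, and blood cells consume glucose at very roughly five percent of the starting amount per hour, so it would probably run out within the first day. ATP then falls, weakening the pump that expels calcium while the cells remain in calcium-rich plasma. Older or more fragile cells would tend to fail first, taking up calcium, losing potassium and shrinking. That would create a bright subpopulation, although results differ between labs on whether ambient storage in heparin raises red cell calcium. Glucose in the Tyrode's may rescue some cells, but recovery cannot be assumed, and damaged cells may continue taking up calcium from the buffer.

Because every tube makes the same journey, this damage would recur in both groups, donor after donor. Neither imaging control reveals when the calcium entered. Transport could also swamp a real difference between runners and controls, undermining the claim that training is irrelevant.

It would be unsafe to write this up as normal physiology. The risk that shipping creates or enlarges the tail is high, although a small native population remains possible. First, split draws from several donors in each group, processing one portion within an hour or two and the other after the usual journey, with identical staining and imaging. Only a comparable tail in the fresh portions would support the proposed reading.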